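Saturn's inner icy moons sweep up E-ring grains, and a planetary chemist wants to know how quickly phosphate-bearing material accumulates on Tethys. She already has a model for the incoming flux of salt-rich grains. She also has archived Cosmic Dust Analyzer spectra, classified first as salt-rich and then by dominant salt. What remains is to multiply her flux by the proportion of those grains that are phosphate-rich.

The right proportion follows from how grains enter the archive. Suppose M salty grains strike, a fraction p are phosphate-rich, and each triggers recording on impact with probability t.

Impact-triggered spectra retain Na⁺, so all subtypes are recognized. They supply N = tM salt-rich spectra, including k = tpM phosphate ones.

The others usually trigger on Na⁺ and lose that line. Chlorides and carbonates survive classification through clusters that phosphates lack. If those phosphates are all lost, the archive's proportion becomes tp/[t + (1−t)(1−p)], or roughly tp for a rare subtype. With t near one third, the delivery rate comes out nearly threefold too low.

In k/N, however, t cancels. She should therefore establish trigger modes, confirm that phosphates concentrate in impact-triggered spectra, and multiply her flux by p = k/N from that subset, carrying through an exact binomial interval. The unrestricted proportion gives a conservative low rate.

Cancellation requires equal t across subtypes. The loss itself is inferred from few events, so she should crop complete spectra just after Na⁺ and reclassify them.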